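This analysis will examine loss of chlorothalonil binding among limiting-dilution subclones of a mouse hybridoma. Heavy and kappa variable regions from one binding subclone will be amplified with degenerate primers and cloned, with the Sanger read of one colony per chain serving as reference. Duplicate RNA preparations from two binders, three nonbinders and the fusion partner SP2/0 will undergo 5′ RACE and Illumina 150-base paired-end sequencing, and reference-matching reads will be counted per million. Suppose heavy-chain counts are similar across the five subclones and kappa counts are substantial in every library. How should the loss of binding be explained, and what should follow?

I'll start with the kappa RNA in a binding cell, which can have two sources. One is the functional gene from the immunised B cell. The other is SP2/0, which makes no antibody but carries an aberrant kappa transcript with a frameshift at the V–J junction. Degenerate primers readily amplify that transcript, sometimes preferentially. Picking one colony then keeps one molecule's sequence and leaves everything else behind.

The 5′ RACE should recover both transcripts, but counting only reference matches discards the one that wasn't cloned. A true antibody-specific reference should give essentially no counts in SP2/0. Here SP2/0 has substantial counts, which strongly suggests that the reference is its aberrant kappa. The real light chain could have vanished from the nonbinders without those counts falling.

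Could index misassignment or shared sequence explain the SP2/0 signal instead? Misassignment usually affects roughly a percent of reads or less, too little for substantial counts. Loose matching to conserved framework is possible, but checking the exact CDR3 junction settles that. The heavy reference also rests on one colony, so I would confirm that it is productive and absent from SP2/0. If so, its steady counts argue against heavy-chain loss.

My leading explanation is therefore that the nonbinders have lost expression of the functional kappa chain, masked by the retained aberrant transcript. These counts do not yet prove that, and they give no grounds for saying both chains are intact. I would translate the kappa reference and compare it with the known SP2/0 sequence, then reanalyse the existing reads without that reference, grouping them by V gene and CDR3. I would look for a productive kappa present in both binders and missing from SP2/0 and the nonbinders, using full-length RACE sequencing if the short reads leave gaps. Co-expressing it with the heavy chain should confirm chlorothalonil binding. Only if the nonbinders retain it would I turn to mutations or secretion defects. Meanwhile, I would reclone and bank the binders.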